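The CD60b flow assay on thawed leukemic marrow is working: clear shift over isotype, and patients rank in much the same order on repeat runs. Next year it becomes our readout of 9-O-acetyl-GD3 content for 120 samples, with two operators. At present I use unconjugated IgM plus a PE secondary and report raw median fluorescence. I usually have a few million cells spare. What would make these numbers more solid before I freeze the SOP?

The main thing I'd add is a chemical check that staining tracks 9-O-acetyl-GD3 content. CD60b antibodies can also bind glycoproteins, including sialylated nucleolin in pre-B ALL, so even reproducible staining may overestimate the ganglioside by an unknown amount. Use your spare cells from 10 to 15 blast-rich samples spanning the range for LC-MS, piloting the input first. Store washed pellets at minus 80°C and avoid alkaline extraction steps, which remove the acetyl group. TLC overlay is a cheaper alternative. Unless the rankings agree, call the readout surface CD60b. If cells remain, immunoblot a few lysates beside an isotype control to see whether your clone binds proteins.

Next, replace raw medians, which drift with the instrument. Run PE calibration beads and report background-subtracted PE equivalents on live, singlet blasts. Include aliquots of banked high and low control cells in every run, with acceptance limits set from about ten pilot runs.

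Reserve one lot of each antibody, titrate both, and avoid refreezing the IgM. Fix the cell number, staining volume, cold incubation and time from thaw to acquisition, and set a viability cutoff, such as 70%. Confirm once that influenza C or bovine coronavirus O-acetylesterase removes the signal. This tests O-acetyl dependence but cannot distinguish lipid from protein.

Finally, have both operators independently stain and gate the same six samples on three days, aiming for a CV below 15 to 20%. During the study, spread patient groups across operators and days, and save a pellet from every sample so that surprises can be checked.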